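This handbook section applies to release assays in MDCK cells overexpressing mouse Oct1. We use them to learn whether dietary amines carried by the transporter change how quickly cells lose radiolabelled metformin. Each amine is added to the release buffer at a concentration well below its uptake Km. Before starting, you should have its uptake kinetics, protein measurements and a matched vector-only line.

Most people begin by calculating outside occupancy and expecting slightly faster release. Yet an added OCT1 substrate can slow release enough to roughly double retention within two minutes, even far below Km. That figure comes from one drug pair, so test whether it applies here.

1. Estimate internal amine as influx × time ÷ cell water, with influx equal to Vmax × S/(Km + S). Accumulated amine might block export, although that mechanism is unproven.
2. Measure metformin uptake with and without amine. Reproducible enhancement provisionally suggests greater retention, and a lack of inhibition does not clear the amine.
3. Load for 60 minutes, wash twice, and add buffer with or without amine. This direct comparison matters most, because a pair may slow release, speed it or not interact.
4. Measure cellular label at 0, 0.5, 2, 5 and 10 minutes, and divide treated by buffer values. Most of the gap can open early.
5. Repeat in vector-only cells, since the effect should depend on Oct1 and fade where passive loss dominates.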